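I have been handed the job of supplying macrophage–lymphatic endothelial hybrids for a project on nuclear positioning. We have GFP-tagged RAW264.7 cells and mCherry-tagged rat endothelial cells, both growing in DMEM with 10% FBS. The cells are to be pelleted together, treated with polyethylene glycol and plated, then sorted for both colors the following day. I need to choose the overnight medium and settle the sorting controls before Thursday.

Most people would put the cells straight back into their normal growth medium. Is there any reason I shouldn't? I would hesitate if I were waiting for these two cell types to fuse by themselves. Serum-rich co-cultures produce very few spontaneous hybrids, which is why that assay moves to serum-free DMEM with 1% BSA once the cells have attached.

Here, though, polyethylene glycol does the work. It forces the membranes together, and fusion is set off during the treatment and washout. The overnight medium only has to help the cells recover, and starving them after a harsh treatment could cost me hybrids. I will use DMEM with 10% FBS.

I will follow our usual treatment, dilute the reagent slowly, wash gently and plate in warm medium. For the sort I need each color alone, plus an untreated mixture made at harvest to show the background. I will collect live, single, double-positive cells and examine some under the microscope for shared cytoplasmic labels and multiple intact nuclei, since macrophages can also pick up color by eating debris.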